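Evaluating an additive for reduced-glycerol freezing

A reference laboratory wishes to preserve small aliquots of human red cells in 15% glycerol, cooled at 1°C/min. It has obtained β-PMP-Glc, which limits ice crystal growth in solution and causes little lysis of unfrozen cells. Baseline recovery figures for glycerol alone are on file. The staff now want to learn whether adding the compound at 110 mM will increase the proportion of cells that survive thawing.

The customary procedure, mixing cold and freezing promptly, turns this additive into a liability, with survival some 10–20 percentage points below that in glycerol alone. Instead, hold the complete mixture at room temperature for 5–10 minutes before cooling, which yields an advantage of comparable size. Time each aliquot, since the benefit fades by 30 minutes. Concentration is similarly unforgiving, and 55 mM can be worse than none. Because these limits have not been widely confirmed, check warm and cold holds of 0, 5, 10 and 30 minutes, pairing each with an additive-free control.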